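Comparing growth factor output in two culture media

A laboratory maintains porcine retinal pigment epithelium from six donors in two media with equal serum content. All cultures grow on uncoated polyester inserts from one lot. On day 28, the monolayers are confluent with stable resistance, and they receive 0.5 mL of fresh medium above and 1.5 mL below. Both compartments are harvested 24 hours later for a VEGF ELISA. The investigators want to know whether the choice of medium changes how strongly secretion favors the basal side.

VEGF ratios can mislead when a collection of only a few hours is used to rank cell polarity across coatings. Polarized cells on a coated surface may then appear unbiased or reversed, and the ranking should rest on localization of a membrane marker such as BEST1. Here every culture sits on the same bare membrane, so no coating can favor either group. The collection also spans a full day, and secretion is the property of interest. The ordinary basal:apical ratio is the right measure.

1. Read each sample against a standard curve suited to its medium. Repeat any that fall outside the working range, and account for dilution.
2. Assay unused portions of both media and subtract any background from the corresponding samples.
3. Convert concentrations to amounts. Multiply the apical concentration by 0.5 mL and the basal concentration by 1.5 mL. This step has the greatest effect on interpretation, because the lower compartment dilutes its VEGF three times as much. Equal concentrations would mean three times as much VEGF below the cells as above them.
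4. Divide the basal amount by the apical amount for each insert. A value above one indicates net basal bias over the collection period.
5. Take logarithms of the ratios and average replicate inserts within each donor and medium. The donor is the independent unit.
6. Subtract one medium's value from the other's for each donor. Calculate the mean of the six paired differences and its confidence interval, then transform back to obtain a fold change.
7. Present the apical and basal amounts alongside the ratio, since a ratio can rise through either more basal VEGF or less apical VEGF.

If the interval for the fold change excludes one, the data support an effect of medium on the direction of secretion. Otherwise, report that no difference was resolved. Sectioning and marker staining are unnecessary for this question.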